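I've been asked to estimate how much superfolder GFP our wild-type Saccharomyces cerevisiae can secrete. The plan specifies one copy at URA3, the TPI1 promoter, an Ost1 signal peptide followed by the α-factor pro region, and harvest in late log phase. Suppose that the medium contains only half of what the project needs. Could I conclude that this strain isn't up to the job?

That would treat the construct as the best possible because it contains two helpful elements. But an element earns its reputation against a particular obstacle. If its partner has already cleared that obstacle, I may be paying for it and getting nothing back.

What does the pro region do for this GFP? Mostly, it helps it enter the endoplasmic reticulum behind the α-factor signal, which acts after translation. Ost1 feeds the chain in as it is made, so that help is unnecessary. Export is quicker too, but yield doesn't benefit, probably because bulk flow is enough. Then comes a fact I couldn't have deduced: the receptor Vps10 sends more GFP to the vacuole with the hybrid than with Ost1 alone. Nobody knows why. My estimate could therefore be low, and I might reject an adequate strain.

So I can't conclude anything about capacity until I try the direct fusion, which should secrete more here. I'll remove the pro region, Kex2 site and spacer, keep signal peptidase cleavage intact, and integrate one copy at the same locus. Since labs disagree about these leaders, I'll blot cells and medium from both strains, checking band size as well as intensity. If the project moves to another protein, even a fluorescent one, I'll rank Ost1 alone, the hybrid and the complete α-factor leader afresh.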